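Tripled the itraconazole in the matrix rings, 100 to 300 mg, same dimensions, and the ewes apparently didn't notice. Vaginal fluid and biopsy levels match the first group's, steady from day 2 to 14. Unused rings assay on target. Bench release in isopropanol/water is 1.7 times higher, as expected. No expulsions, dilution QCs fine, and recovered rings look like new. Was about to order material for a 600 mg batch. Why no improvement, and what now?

Hold the 600 mg order. Release in the ewes is most likely limited by itraconazole's solubility: 100 mg already saturates the fluid around the ring, so extra drug adds duration without raising levels. Isopropanol/water removes that limit, giving the square root dependence on loading behind your 1.7-fold increase.

Extract the recovered rings alongside unused controls, since appearance says little. Similar, small milligram losses would support this, although assay scatter may hide them. Then run both strengths for a week in 10 to 20 mL of simulated vaginal fluid, in pouches to keep them wetted, at 37 °C with daily changes. Use about pH 7 for sheep and 4.2 for women, since ewes may underpredict delivery of this weak base. Overlapping profiles near saturation would largely settle it.

If the 300 mg rings clearly lost more in vivo, look instead for drug precipitating or leaving in discharge, and check plasma for greater absorption.

If tissue levels already comfortably exceed your target, stay at 100 mg or try less. Otherwise, screen an amorphous dispersion or hydroxypropyl beta cyclodextrin formulation at 100 mg, ideally in a more hydrophilic matrix. Return to sheep only once aqueous release improves, with a vaginal tablet or more soluble azole as the fallback.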